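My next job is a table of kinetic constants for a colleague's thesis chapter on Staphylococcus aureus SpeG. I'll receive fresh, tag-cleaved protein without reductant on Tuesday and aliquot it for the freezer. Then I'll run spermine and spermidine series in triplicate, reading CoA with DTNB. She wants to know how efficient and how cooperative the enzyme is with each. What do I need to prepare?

Above all, I need to adopt the combined protocol before anything goes into the freezer. That means polyamine pre-incubation, detergent, a cooler reaction, very little enzyme and ample acetyl-CoA. If I simply added untreated protein last in the detergent-free 37 °C assay, her table would show efficiency over a thousandfold lower and stronger cooperativity. It isn't known which change matters, so I won't pick among them.

I'll freeze 100 µg/mL aliquots at −80 °C in Bicine buffer with 0.01% Triton X-100, in three sets: with 4 mM spermine, with 4 mM spermidine and with neither. Only that last set, assayed identically, will let me say what pre-incubation contributes.

Reactions get about 1 nM monomer for spermine or 2.5 nM for spermidine. I'll start them with acetyl-CoA at 1 mM final and allow five minutes at 22 °C, checking linearity at low polyamine.

I expect a hyperbola for spermine and some remaining cooperativity for spermidine. I'll compare Hill and Michaelis–Menten fits, then put the conditions and addition order beneath her table.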